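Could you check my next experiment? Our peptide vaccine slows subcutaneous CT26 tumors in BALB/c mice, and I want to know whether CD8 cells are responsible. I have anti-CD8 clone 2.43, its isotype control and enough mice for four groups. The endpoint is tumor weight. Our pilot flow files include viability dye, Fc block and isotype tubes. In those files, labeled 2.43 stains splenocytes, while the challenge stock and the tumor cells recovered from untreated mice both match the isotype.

A hasty comparison of vaccinated mice alone would credit the vaccine with any tumor control that CD8 cells provide naturally, so use all four groups.

Depletion can also mislead when the tumor carries the antibody's target, because direct suppression of growth can hide lost immunity. Your cells are negative with the depleting clone both before injection and after growth in mice. Ordinary depletion is appropriate.

Randomize mice to vaccine or control, each with 2.43 or isotype. A reasonable starting schedule is 100 µg every other day for two weeks, beginning two days before challenge, and then weekly. Check blood with a noncompeting CD8 antibody and adjust the dose to the depletion you measure.

For each antibody condition, calculate protection as mean log tumor weight in controls minus that in vaccinated mice. Subtract protection under 2.43 from protection under isotype, and report this CD8 contribution with its confidence interval. Make sure depleted controls grow tumors well above your detection limit. If protection disappears with depletion, conclude that it requires CD8 cells.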